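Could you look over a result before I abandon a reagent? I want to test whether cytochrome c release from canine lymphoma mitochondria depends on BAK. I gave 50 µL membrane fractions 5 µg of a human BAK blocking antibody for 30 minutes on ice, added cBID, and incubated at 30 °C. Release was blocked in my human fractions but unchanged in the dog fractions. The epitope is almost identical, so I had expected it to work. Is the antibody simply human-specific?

Keep it until you have let it bind at 30 °C before adding cBID. Similar epitopes can bind at very different speeds, possibly because nearby structure has to move aside. Dog BAK may still have been free when you triggered it, and activation can destroy the shape the antibody recognizes.

1. Split the dog and human fractions. Using your present antibody dose, hold one set on ice and the other at 30 °C for 30 minutes.
2. Take aliquots for a native gel shift, then add cBID and assay as before.
3. Carry warmed tubes without cBID, both with and without antibody. If these leak, your preparation may not tolerate this approach.
4. Look for more shifted BAK together with less release. This rescue is documented for just one antibody, so your gel is an important check.
5. If protection is incomplete, pre-incubate longer until the shift stops growing, and then add more antibody.

Describe any canine activity together with its pre-incubation conditions. For now, your result settles neither species specificity nor BAK dependence.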